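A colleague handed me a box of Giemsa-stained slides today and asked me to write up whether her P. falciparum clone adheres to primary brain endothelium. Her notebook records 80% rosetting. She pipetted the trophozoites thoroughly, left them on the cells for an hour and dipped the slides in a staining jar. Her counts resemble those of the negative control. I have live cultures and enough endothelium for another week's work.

Counts like these arise when cells cannot bind, never touch the monolayer, or get washed off. Rosettes reform immediately after pipetting, so her parasites probably stayed covered, and dipping could have removed any that attached. A magnet would only give me clumps of infected cells.

I want the parasites in place before they become sticky. I will put unpurified rings into heparin-free endothelial medium at 5% parasitemia and 1% hematocrit, dispense 500 µL per well, and let them mature overnight at 37°C with 5% CO₂. To spare their fragile attachments, I will lift off the chambers and suspend the slide face down on spacers in warm, bicarbonate-free RPMI, pH 7.2, for half an hour. Then I can fix, stain and count at least ten preassigned fields, immunostaining a duplicate for the rosetting variant.

Other groups' findings are uneven, and primary cells may support only modest binding. I will check by running rings and trophozoites with the same wash, alongside nonrosetting binders and nonbinders, before writing any conclusion.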